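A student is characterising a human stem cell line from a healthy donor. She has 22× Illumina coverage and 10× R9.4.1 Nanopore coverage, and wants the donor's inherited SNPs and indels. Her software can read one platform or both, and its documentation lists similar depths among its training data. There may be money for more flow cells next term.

**1. Which reads should she use today, and why?**

She should use just the Illumina reads, which already resolve most sites. Sparse Nanopore reads offer competing indel alleles in repetitive sequence, and familiar training depths do not make the software immune. Including them could roughly double her error, and at 30× Illumina could triple it. Had her short reads been below about 15×, including them would have helped.

**2. What would raising Nanopore to 30× buy?**

It would probably improve SNPs, and might help in duplicated regions, although that benefit is best supported with 30× from both platforms. For indels across the genome, she should still prefer Illumina by itself.

**3. How can she tell whether this applies to her software?**

She must test it, as the pattern has not been consistent across laboratories. She should reduce a truth sample absent from training to her depths and call it all three ways. For SNPs and indels separately, she divides the combined run's 1 − F1 by that of the better single platform. Only a value under one justifies combining.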